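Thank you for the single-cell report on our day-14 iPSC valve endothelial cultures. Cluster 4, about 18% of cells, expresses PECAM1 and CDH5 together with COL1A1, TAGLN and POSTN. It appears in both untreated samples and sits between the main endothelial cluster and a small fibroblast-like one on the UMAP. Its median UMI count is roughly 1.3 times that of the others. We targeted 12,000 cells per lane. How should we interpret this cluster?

Cluster 4 most likely represents endothelial cells in partial EndMT, which valve-like cultures can enter without treatment. Doublets need excluding before you report that, though. Recovering 12,000 cells gives roughly 5 to 10% doublets, depending on chemistry, and only a small share would pair an endothelial cell with a scarce fibroblast-like one. That is well short of 18%. The 1.3-fold UMI count and UMAP position fit either explanation.

I'd check the following, in order.

1. Run scDblFinder or Scrublet on each lane and see whether the cluster survives. These tools can flag real intermediates, so inspect before deleting.
2. Look for genes higher in cluster 4 than in both neighbours, such as SNAI1, SNAI2, HAS2 or SERPINE1. Doublets should simply resemble a mixture.
3. Correct for ambient RNA with SoupX or CellBender, especially if COL1A1 appears at low levels everywhere.
4. Stain a matching day-14 culture for VE-cadherin and TAGLN. Individual cells carrying both proteins are the most convincing evidence.

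If it holds up, label it "EndMT-like endothelial cells", since one time point cannot establish direction. Treat 18% as your day-14 untreated baseline and compare proportions per sample, ideally across three or more differentiations. If you need a quieter baseline, keep cultures confluent and test 5 to 10 µM SB431542 after specification.

If you specify monolayers with VEGF, BMP4 and TGFβ1, also try 100 ng/mL VEGF alone from the progenitor stage onward, since the other two can encourage later drift. Yield and stability vary between labs, so compare both recipes by staining on day 10 and at your endpoint.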